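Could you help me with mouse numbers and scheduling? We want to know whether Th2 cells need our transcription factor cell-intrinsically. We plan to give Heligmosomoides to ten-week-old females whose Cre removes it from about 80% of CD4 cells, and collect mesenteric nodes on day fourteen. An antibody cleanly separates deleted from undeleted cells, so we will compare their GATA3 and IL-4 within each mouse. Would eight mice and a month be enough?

Variable worm burden is the usual worry with eight animals, but your pairing means that both populations experience the same infection.

Before counting mice, consider that your reference cells depend on the cells being tested. Where a population differentiates in response to its own secretion, disabling most members can stall the remainder as well. Th2 cells reinforce GATA3 through their own IL-4, and only a fifth of your CD4 cells will keep the gene. Those escapers can fail alongside the deleted majority, probably because IL-4 runs short. The gap between them would shrink, and you could dismiss a real intrinsic requirement. More mice would only measure that misleading gap more precisely.

Since equal phenotypes can't exclude the requirement, schedule mixed bone marrow chimeras as the deciding experiment. Reconstitute irradiated CD45.1 hosts with equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow, which should raise the gene-sufficient fraction from 20% to 60%. Make some control-only chimeras too, to confirm that control cells in the mixture respond robustly. Exclude host cells, use your antibody to remove escapers from the mutant gate, and compare GATA3+ IL-4+ frequencies between donors with a paired test.

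Base your group size on the smallest donor difference that would matter and on its variability between mice. For the calendar, allow at least eight weeks for reconstitution and two for infection, so book about three months.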